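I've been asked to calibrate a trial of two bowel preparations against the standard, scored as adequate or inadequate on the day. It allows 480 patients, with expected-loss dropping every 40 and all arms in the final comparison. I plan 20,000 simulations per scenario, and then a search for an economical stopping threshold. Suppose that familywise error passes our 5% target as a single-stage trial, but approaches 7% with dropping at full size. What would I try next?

I couldn't blame simulation noise, since 20,000 runs give a standard error under 0.2 percentage points. I should think about the fact that something can cease to be measured and still be judged.

A rule that seeks decision-changing information has little reason to revisit an apparent sure thing. If the appearance came from a small, unrepresentative sample, nothing later repairs it. That is probably the source of the extra errors, though I can't treat it as proven.

Here the earliest drop rests on about 13 patients per arm. A poor start for the standard preparation could be preserved to the end, and we would recommend a replacement that cleans no better. Sending the spare patients to the other arms wouldn't improve that baseline. Nor is the stopping threshold the place to begin, since the excess would be there with stopping turned off.

So I would accept that dropping can break the error target despite a fixed total and an unchanged decision rule, and make it wait for more data. Keeping 480 patients, I'd rerun the null with first stages of 80, 120, 160 and so on, until error is no more than 5%. Next I'd check power and store each stage's gain and best decision under both scenarios. Only then would I search for the largest stopping threshold meeting both targets, and confirm it with new random seeds.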